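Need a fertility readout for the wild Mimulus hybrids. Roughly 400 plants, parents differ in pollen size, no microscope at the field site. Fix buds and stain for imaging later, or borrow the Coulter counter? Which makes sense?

I'd fix buds and stain later. A Coulter counter infers viability from size, since aborted grains tend to be smaller. With parents that differ, a hybrid's small healthy grains can overlap the aborted ones, so you could mistake inherited size for sterility.

Collect two or three mature buds per plant just before the anthers open, each in its own tube of 3:1 ethanol and acetic acid. Move them to 70% ethanol after about a day and refrigerate when you can. If carrying acid is awkward, 70% ethanol alone is usually adequate. Use pencil labels, because ethanol removes marker, and include both parents as a baseline.

In the lab, tease all the anthers from a bud into about 50 microliters of simplified, phenol-free Alexander stain. Mix well, image at 10x and score about 300 grains per bud by color, keeping size limits wide. Aniline blue also works if you only need full versus empty. Try a few buds before the trip to check your staging. Staining measures pollen abortion, so it overestimates how many grains would germinate.

The counter is worth borrowing if you also want grains per flower, or if a pilot on both parents and about 20 hybrids shows two clean size peaks that match the stained counts. Otherwise, a hemocytometer will give you totals from the same suspension.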